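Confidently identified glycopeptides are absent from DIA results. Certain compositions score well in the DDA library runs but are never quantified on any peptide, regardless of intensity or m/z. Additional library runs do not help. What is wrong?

Most likely those compositions are being lost between the DDA search and the DIA analysis, because the library builder or DIA software doesn't recognize them. FragPipe 22.0's default glyco-N-DIA workflow exports only glycans with UniMod identifiers, however well the others score. Other versions may differ. Failure that follows the glycan across every peptide, intensity and m/z points to such a definition or filtering problem, which more library runs or a larger glycan search list cannot fix.

Trace one missing glycopeptide and one successful glycoform of the same peptide through the search results, exported library, imported library and unfiltered DIA report. Where it disappears tells you which fix applies.

1. If it is absent from the exported library, check the composition against the builder's UniMod table. Try extending that table or using a builder that accepts arbitrary modification masses, though neither repair is guaranteed. Keep the same glycan list and residue definitions at every step. Also check the glycan q-value, since a good peptide score can accompany a glycan assignment that fails the export filter.
2. If it vanishes on import, look in the log for unknown modifications or skipped precursors. Declare the missing modifications with exact masses, and match the naming syntax of entries that work.
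3. If it is imported but never scores, compare its library precursor and fragment masses with the DDA spectrum. A wrong residue mass or omitted adduct makes the software extract the wrong signal. Check too that enough fragments survive filtering, including Y ions.
4. If it appears only in the unfiltered report, inspect the confidence filters and final glycan annotation. Isomeric compositions may be merged or relabeled. For example, NeuAc plus Hex has exactly the same mass as NeuGc plus Fuc.

A useful shortcut is to list the missing compositions and look for a shared feature, such as NeuGc, phosphate, sulfate or an adduct. One undefined component can explain the whole set.

After correcting it, rebuild the library, compare unique peptide-glycan pairs identified and exported per composition, and confirm on one DIA file that restored glycans are quantified. You shouldn't need new acquisitions. If the software cannot represent these glycans, quantify them in Skyline using custom modifications and your DDA retention times, or state that quantification covers a subset. For identification, narrow-window DIA can bypass the library through a direct Byonic search with precursors computed from MS1.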